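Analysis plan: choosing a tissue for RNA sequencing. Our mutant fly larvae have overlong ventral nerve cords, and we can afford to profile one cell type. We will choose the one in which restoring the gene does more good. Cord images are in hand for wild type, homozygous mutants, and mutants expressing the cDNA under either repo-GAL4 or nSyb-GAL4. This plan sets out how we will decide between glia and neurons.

The choice will wait until we have imaged mutants carrying each driver without the cDNA. repo-GAL4 is a lethal insertion in repo, a gene needed for glial differentiation, and one copy can lengthen a mutant cord by nearly half. Ranking against plain mutants could therefore hide strong glial rescue and send us to the wrong tissue. Evidence for this enhancement is limited, so we will measure it in our stocks.

1. Each rescue group (R) will have its own driver-only mutant baseline (D), matched for driver chromosome, copy number and reporter. Tubby larvae will be excluded because short bodies reduce cord elongation.
2. The primary estimate will be the difference in means, D − R, with a 95% confidence interval.
3. We will also report the fraction rescued, (D − R)/(D − W), and the driver effect, D − M, where W is wild type and M is the plain mutant.
4. Partial rescue may only reverse a driver's enhancement. Before sequencing, we will therefore confirm the favored tissue with an independent driver whose expression pattern we have checked, and exclude leak with UAS-only mutants.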